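A microbiologist would naturally assume that a protein digested from intact bacteria was on their surface, provided an internal control survived. Yet engineered proteins can make the envelope leaky, exposing the interior to the enzyme. The usual anchored control can survive anyway, possibly because it is harder to reach, and surface display is overestimated.

An enzymologist might likewise assume that a complex captured on beads is complete. But isolating the kinase aPKC with its substrate probably removes bound ADP. Adding ATP then separates the pair unaided, and regulators that appear to work by dislodging ADP seem unimportant.

Each procedure probably takes away more than intended, and the result is credited to biology.

**Exercise**

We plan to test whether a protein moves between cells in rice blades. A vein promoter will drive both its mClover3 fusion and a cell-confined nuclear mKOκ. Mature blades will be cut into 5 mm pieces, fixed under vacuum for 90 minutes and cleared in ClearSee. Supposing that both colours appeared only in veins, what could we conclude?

**Solution**

The argument rests on something being missing after an aggressive treatment. Poorly secured material can vanish in such steps while a sturdier control remains.

Clearing stands where digestion and bead isolation stood, and mKOκ resembles the anchored control. Any fusion reaching neighbouring cells would be faint, and would probably disappear first. We could wrongly call a mobile protein immobile, so movement remains undetermined.

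Unlike ADP, the reporter cannot be added back, and must be protected beforehand. Requirements differ by protein: 90 minutes preserves mKOκ, whereas mClover3 needs surface scraping and three hours, possibly because fixative enters slowly. Scrape the upper face two or three times, then fix promptly in fresh 4% formaldehyde, reapplying the vacuum five times at first and then every 15 minutes. Before interpreting dark neighbours, compare shallow cells in live scraped and cleared pieces at matched settings.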